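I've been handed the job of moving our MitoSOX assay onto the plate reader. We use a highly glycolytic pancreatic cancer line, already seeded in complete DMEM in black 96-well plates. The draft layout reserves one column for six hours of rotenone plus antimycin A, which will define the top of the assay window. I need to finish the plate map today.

Will that column actually be bright? With glucose available, these cells may hardly respond, however much inhibitor I add. Starvation alone probably won't do it either. I need both together.

I'll rinse twice with warm PBS, then give 0.5 µM rotenone and 100 µM antimycin in glucose-free DMEM with glutamine, cystine and dialyzed serum. I'll avoid staining in standard HBSS, which contains glucose.

Findings elsewhere are inconsistent, so plate one gets drugs and vehicle in both media. I'll check viability at four and six hours, since the reader also counts signal from dead cells.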